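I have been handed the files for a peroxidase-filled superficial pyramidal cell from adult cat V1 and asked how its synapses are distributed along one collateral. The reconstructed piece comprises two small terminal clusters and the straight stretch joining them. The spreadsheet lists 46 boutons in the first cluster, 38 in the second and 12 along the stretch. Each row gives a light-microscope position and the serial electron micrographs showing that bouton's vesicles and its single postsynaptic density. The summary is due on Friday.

I should take each row as one synapse and report 46, 38 and 12, for a total of 96. That places one-eighth of the listed synapses between the clusters.

The straight stretch did make me pause. If I had only swellings seen by light microscopy, I would expect nearly half of those on that stretch to contain mitochondria with no vesicles. I would then multiply that count by about 0.55 and leave the cluster counts alone.

However, every entry in this spreadsheet already comes with images of vesicles and a postsynaptic density. A swelling containing only mitochondria could not be among them. Scaling down the 12 would throw away about five synapses that someone has actually seen. Each bouton also has just one density, so I have no extra contacts to add.

For Friday, I will tabulate the three counts and explain that they represent boutons confirmed by electron microscopy. I will limit the conclusion to this piece of collateral and make no claim about synaptic strength, which these files cannot tell me.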